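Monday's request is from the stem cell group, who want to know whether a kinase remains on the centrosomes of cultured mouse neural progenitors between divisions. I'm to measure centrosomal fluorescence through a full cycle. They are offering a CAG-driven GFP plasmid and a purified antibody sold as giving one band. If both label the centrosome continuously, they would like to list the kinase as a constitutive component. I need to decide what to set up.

The CAG promoter is what catches my eye, because it will probably supply far more kinase than the gene does. Overexpressed Nek2 and Plk fusions are permanently centrosomal in Dictyostelium, although their knock-ins are detectable there only around mitosis. Whether this mouse kinase behaves that way is unsettled, so I won't accept a continuous plasmid signal as its normal pattern.

The antibody doesn't close the gap. A single band cannot exclude a second protein of similar size, and agreement with an overexpressed fusion is unsafe evidence of timing.

I need mNeonGreen inserted before the endogenous stop codon, a PCR-verified line, and a red tubulin marker for staging. If I struggle to see it, I'll use a tandem tag under the same promoter. Should the antibody alone label interphase centrosomes, I'll stain well-depleted cells beside controls, since loss of staining would point to a real pool and unchanged staining to cross-reaction.

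I'll order the knock-in donor this week and build the group's time course from movies of that line.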